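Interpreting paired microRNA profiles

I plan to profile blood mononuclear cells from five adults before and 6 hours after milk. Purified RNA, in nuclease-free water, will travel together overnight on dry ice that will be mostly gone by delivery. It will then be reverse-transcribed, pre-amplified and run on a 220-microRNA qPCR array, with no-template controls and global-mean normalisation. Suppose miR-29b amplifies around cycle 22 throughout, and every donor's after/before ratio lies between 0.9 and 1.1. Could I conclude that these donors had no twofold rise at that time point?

The shipment deserves consideration because the RNA could thaw before delivery. However, some remaining dry ice usually means that the tubes are still frozen or very cold, and purified RNA in nuclease-free water tolerates hours of thawing well. Targets only about 22 nucleotides long are particularly unlikely to be cut by occasional breaks. All tubes also travel together, so shared losses would largely cancel. To conceal a doubling, degradation would have to remove about half the miR-29b, relative to other microRNAs, specifically from every after sample. Ratios of 0.9 to 1.1 in all five donors make that implausible. Cycle 22, even after pre-amplification, also indicates a readily measurable signal, provided the no-template controls are clean.

Global-mean normalisation could conceal a rise if most microRNAs doubled together. A few responsive species would barely shift a mean drawn from a panel this large, and a coordinated doubling across the cellular pool within six hours of a drink is unlikely. The steady raw cycle values are also consistent with no change.

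The conclusion is therefore justified. A twofold rise would appear as a shift of about one cycle, whereas the observed ratios correspond to about 0.15 cycle or less. These five donors showed no twofold rise in the relative abundance of miR-29b in blood mononuclear cells at six hours.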